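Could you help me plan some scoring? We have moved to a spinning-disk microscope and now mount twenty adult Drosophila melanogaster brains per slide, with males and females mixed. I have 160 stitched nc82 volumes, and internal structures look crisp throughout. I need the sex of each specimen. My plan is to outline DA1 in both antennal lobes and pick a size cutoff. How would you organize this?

I would start in the protocerebrum. A DA1 cutoff will misassign some brains, whereas the male-enlarged protocerebral regions together are about 40% bigger in males and barely overlap between the sexes. That difference belongs to the tissue, so clear spinning-disk images should show it without registration.

First, image some known males and females with your settings, and view single slices side by side at corresponding depths.

Next, learn three landmarks. The ring wraps the mushroom body peduncle, the arch crosses above the central complex, and the lateral junction lies where they join. All are bulkier in males, as is the pars intercerebralis region at the top of the midline. Keep DA1 as a supporting cue.

Then have someone hide the labels on a new set of known brains and score them. The evidence for visual scoring comes from one laboratory, so this check matters on your instrument. You should get virtually all of them right. If you do, score the 160. Otherwise, revisit your landmarks and look for dorsal tears or poor antibody penetration.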